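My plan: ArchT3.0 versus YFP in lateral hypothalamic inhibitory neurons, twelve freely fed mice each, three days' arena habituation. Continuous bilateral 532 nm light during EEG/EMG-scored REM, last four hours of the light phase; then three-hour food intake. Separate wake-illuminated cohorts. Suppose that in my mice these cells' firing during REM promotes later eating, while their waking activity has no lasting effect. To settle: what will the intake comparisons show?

Let's imagine we reach the wrong conclusion even though the YFP and wake groups look fine. What could they both miss? It would have to be something requiring both the opsin and REM. The obvious candidate is that silencing, or rebound firing at light-off, cuts REM short or wakes the mice, and they then eat differently because they slept badly. YFP mice cover heating and visible light, but cannot cover that.

How large would it have to be? We are illuminating roughly 15 to 25 minutes of REM in four hours, so we would need substantial loss or fragmentation of that sleep to plausibly shift three hours of eating. Activating lateral hypothalamic inhibitory neurons is generally what provokes arousal, so silencing them is an unlikely way to wake a mouse. Some are REM-active and could help sustain the state, but the core REM generator is in the brainstem. Any rebound comes at light-off, when the episode has already ended and mice usually wake briefly anyway. We also have the EEG/EMG, so we can compare REM duration, episode number and subsequent waking directly. I expect little difference.

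We might also wonder whether prolonged proton pumping leaves the cells impaired into the meal. However, REM episodes last roughly a minute or two, with long recovery gaps, and wake illumination of comparable duration would expose such carryover.

So, on your supposition, we expect the REM-illuminated ArchT mice to eat less over the three hours than the REM-illuminated YFP mice, with sleep architecture essentially preserved. The wake-illuminated ArchT and YFP mice should eat about the same, provided the light is off during feeding. We cannot predict the size of the reduction from these facts, but the result to test is the opsin-by-state interaction, which should show a decrease specific to REM silencing.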